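When you enrich re-primed DNA by its resistance to a restriction cut just past a leading-strand lesion, the survivors can include the wrong daughters. With purified budding yeast replication proteins, 217 mM potassium glutamate and no ligase, some lagging-strand daughters survive BamHI cutting 20 nt past a cyclobutane pyrimidine dimer. Counting all resistant full-length DNA as re-primed would then overestimate restart. Lower-salt replication leaves less contamination and still yields restart strands. Salt is a likely but unproven reason, and running both conditions side by side will settle it.

Re-primed daughters survive because sites inside their single-stranded gaps escape cutting. Why lagging-strand daughters survive is unclear. Adding PmlI and AgeI, with sites out to about 85 nt, removes nearly all the lagging-strand contamination while restart strands remain, so some gaps exceed 85 nt. The mix changes site distance, site number, enzyme identity and enzyme volume together. Lagging-strand daughters may resist cutting only near the lesion, or three enzymes may simply give more chances to cut.

1. Cut labelled products near the origin to remove the other fork's arm, gel-purify full-length DNA, and digest with the near enzyme. Add DpnI (1 μL of a 1:25 dilution) for a final 5 min to remove unreplicated methylated template.

2. Identify survivors by their nascent strands, using a native gel with a denaturing second dimension. Re-primed daughters contain a stalled strand and a restart strand, while Okazaki fragments reveal lagging-strand daughters. Confirm that stalled and restart strands vanish with undamaged template and, separately, without the origin-firing factor Mcm10.

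3. If contamination matters, copy the whole working digest before varying it. With sites spanning about 20 to 85 nt, use 1 μL each of BamHI, PmlI and AgeI-HF in 1X CutSmart at 37°C for 1 h. Any daughters whose gaps end before the farthest site will be cut, so treat the restart signal as a lower bound.

4. To see whether you need the wider window, split one sample among the near enzyme, a triple dose of it, the farthest enzyme alone, and all three. Keep the digest that clears Okazaki fragments while retaining the most restart signal.

The 85 nt distance is a working example, not a tested optimum. Don't assume that the contamination or the window carries over to other sequences, primases or reactions with ligation.

One cut at 20 nt is enough to show that re-priming occurs, provided you size the strands and run the controls. Start with the near cut and read the strands, then add farther sites only if you need cleaner material and can afford to lose any short gaps.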